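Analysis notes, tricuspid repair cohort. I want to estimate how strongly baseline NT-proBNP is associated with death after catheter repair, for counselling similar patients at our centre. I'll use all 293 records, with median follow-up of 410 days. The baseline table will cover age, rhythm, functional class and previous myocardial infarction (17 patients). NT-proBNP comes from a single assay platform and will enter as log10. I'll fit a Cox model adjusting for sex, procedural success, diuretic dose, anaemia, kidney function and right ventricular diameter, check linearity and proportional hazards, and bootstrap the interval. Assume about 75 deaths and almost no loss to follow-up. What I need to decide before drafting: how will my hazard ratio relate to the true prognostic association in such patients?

Let's start with what Cox regression was built for: independent patients followed from a clear starting point, with censoring unrelated to prognosis and enough events to support the model. We have a procedure date, death as the endpoint and almost no loss to follow-up. We also have one assay platform, and we are checking linearity and proportional hazards, so the cohort fits well.

Could we be short of events? About 75 deaths for seven terms gives roughly eleven per term. Small-sample bias may push the log hazard ratio away from zero, but probably by only several percent, which is far below the sampling error. If log10 NT-proBNP has a standard deviation near 0.5, we can expect a 95% interval extending very roughly 1.7-fold either side of the estimate.

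Next we ask whether adjustment changes the meaning. NT-proBNP reflects age and rhythm, which we have left out, but a prognostic marker can legitimately carry that information. Procedural success is known essentially when follow-up starts, so it creates no appreciable immortal time. It does make the estimate conditional on the procedural result, so for counselling beforehand we would also show the model without it.

We should therefore expect the hazard ratio to be a reasonable, approximately unbiased estimate of the adjusted prognostic association in similar patients at our centre, limited mainly by precision. We can draft it as the hazard ratio per tenfold higher NT-proBNP, given the listed covariates, over roughly the first year or two, with its bootstrap interval.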